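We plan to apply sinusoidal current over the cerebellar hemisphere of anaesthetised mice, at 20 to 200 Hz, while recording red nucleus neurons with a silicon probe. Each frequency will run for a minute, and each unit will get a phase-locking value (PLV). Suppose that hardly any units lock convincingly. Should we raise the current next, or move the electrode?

**Best answer:** Before either, consider that your score merges every spike into one average, although the spikes may belong to different groups. In any such merger, unresponsive parts water down an effect and opposed parts subtract from it. Gene editors meet the milder version when testing guides on plasmids in zebrafish embryos. Whole-embryo DNA makes good guides look inactive, probably because untouched cytoplasmic copies swamp the edited nuclear ones.

You could have the harsher version. Cerebellar cortex is folded, and differently oriented Purkinje cells are probably excited on opposite half-cycles. PLV treats each spike as an arrow pointing at its phase, so two equal, opposed clusters sum to nothing. You might abandon a montage that works.

In rat motor thalamus, cerebellar stimulation often produces two peaks about 180° apart, especially at the most effective frequencies. For mouse red nucleus that is only a suspicion, which your recordings can settle. Plot each unit's phase histogram at every frequency. Then double each phase θ, which brings opposite peaks together, and compute |mean(exp(2iθ))| beside the ordinary PLV. Judge responsiveness from the larger value, using 4.2/√N as a conservative cutoff for N spikes. Change the stimulation only if both stay low.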